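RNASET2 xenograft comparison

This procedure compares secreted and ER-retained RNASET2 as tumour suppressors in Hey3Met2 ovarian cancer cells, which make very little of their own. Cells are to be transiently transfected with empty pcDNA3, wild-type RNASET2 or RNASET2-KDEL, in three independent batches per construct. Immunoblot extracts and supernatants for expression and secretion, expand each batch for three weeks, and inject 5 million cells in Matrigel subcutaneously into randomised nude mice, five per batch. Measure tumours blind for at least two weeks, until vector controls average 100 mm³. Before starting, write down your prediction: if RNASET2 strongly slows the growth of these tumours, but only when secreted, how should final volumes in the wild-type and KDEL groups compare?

The intended comparison rests on the injected cells differing in where their RNASET2 goes. Wild-type protein is secreted and should slow growth, whereas the KDEL version is retrieved to the ER and should not. That reasoning holds only if the cells still make these proteins while the tumours grow.

The main risk is therefore the gap between the immunoblot and the injection. The transfection is transient, and no selection is described. Plasmid pcDNA3 does not replicate in human cells lacking SV40 large T antigen, so it is diluted, degraded and silenced as they divide. At a rough doubling time of one to one and a half days, three weeks allows 14 to 21 doublings, a dilution of about ten thousandfold to over a millionfold. Stable integrants will be rare, probably well below one percent, and have no advantage without selection. Even a secreted protein acting on neighbouring cells is unlikely to restrain a tumour from so few producers.

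This loss does not cancel merely because it affects both constructs, since it removes the very difference being tested. The early blot would look convincing, but would describe cells quite unlike those injected. A second risk, that overexpression saturates KDEL retrieval and lets protein escape, could narrow the contrast in expressing cells, but hardly matters once expression has gone.

As written, the wild-type and KDEL tumours should reach about the same final volume, both near the vector controls' 100 mm³, even if secreted RNASET2 is a strong suppressor. To test the hypothesis, stable pools or several independent clones should be selected in G418, with comparable expression and the expected secretion pattern confirmed just before injection, and expression checked again in excised tumours. Only then should wild-type tumours be much smaller, with KDEL tumours resembling controls.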